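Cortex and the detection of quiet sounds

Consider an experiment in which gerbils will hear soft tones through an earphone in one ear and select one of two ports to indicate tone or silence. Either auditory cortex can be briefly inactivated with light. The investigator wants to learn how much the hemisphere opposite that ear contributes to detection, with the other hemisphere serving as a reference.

Measure each hemisphere's effect against interleaved trials without inactivation, including silent trials. A reference that itself shifts choices can inflate the deficit. This happens in mouse whisker detection, where contralateral cortical silencing reduces "yes" responses, ipsilateral silencing increases them, and silencing both largely restores the balance. Results differ among laboratories, and the pattern is unestablished for hearing, so test it directly.

Retain the reference only if confirmed suppression leaves tone reports and false alarms unchanged, with tight confidence limits. If they change, add bilateral inactivation and determine whether the bias cancels.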